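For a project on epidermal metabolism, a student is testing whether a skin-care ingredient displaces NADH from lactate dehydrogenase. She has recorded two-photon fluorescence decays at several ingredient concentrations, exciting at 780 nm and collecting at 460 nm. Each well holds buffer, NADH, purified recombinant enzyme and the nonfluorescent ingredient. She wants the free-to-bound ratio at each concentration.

Each emitting population contributes approximately one exponential, with amplitude proportional to its abundance, so

I(t) = a₁exp(−t/τ₁) + a₂exp(−t/τ₂).

In keratinocytes, keratin's roughly 1.5 ns emission joins the slow term, especially from 780 nm upward. Then a₂ = a(bound) + a(keratin). Writing k = a(keratin)/a₂ gives

a₁/a₂ = (1 − k) × a(free)/a(bound).

Here the only protein is purified enzyme, so k = 0 and the ordinary assignment holds. She should fit her existing decays with this model, convolved with the instrument response, and plot a₁/a₂ against concentration as her free-to-bound estimate. Displacement will raise it.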